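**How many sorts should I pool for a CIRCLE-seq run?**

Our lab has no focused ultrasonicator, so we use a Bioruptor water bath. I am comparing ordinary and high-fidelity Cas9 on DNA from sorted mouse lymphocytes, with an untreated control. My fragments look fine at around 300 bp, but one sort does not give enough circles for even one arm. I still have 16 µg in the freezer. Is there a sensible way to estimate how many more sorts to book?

**Best answer**

Circles come only from fragments that received an adapter at both ends, because exonucleases destroy the rest. If a fraction p of ends ligate, roughly p² of the fragments survive. Your size trace tells you nothing about p. A bath is still a sonicator, and sonication may leave ends that ligate badly. That mechanism is unproven, but yield can differ greatly between fragmentation methods, so extrapolating from your current preparation could mean many needless sorts.

Try an enzyme-based fragmentation kit such as KAPA HyperPlus first. Remove any EDTA, calibrate digestion to 300 bp on similarly extracted spare DNA, and put 4 µg through the rest of your circle preparation. Recovery of several percent is possible, though the evidence is slim enough that you should trust only your own measurement.

For three arms, the DNA needed is 750 ng × (pilot input ÷ pilot circle mass). Your 16 µg covers that at about 5% recovery. Book sorts only for any shortfall. Feed all arms from one pool of circles, since fragmentation might also affect which sites you detect.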